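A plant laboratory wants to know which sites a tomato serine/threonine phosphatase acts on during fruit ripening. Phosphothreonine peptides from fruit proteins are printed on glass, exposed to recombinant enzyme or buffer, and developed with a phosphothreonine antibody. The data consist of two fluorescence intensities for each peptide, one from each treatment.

Consider what makes a spot bright. Background-corrected signal is approximately S = cNpa, where c is antibody response, N is intact peptide, p is the phosphorylated fraction, and a is the fraction of that accessible to antibody. Dividing treated (t) by buffer (b) cancels c:

Loss = 1 − St/Sb = 1 − (Nt/Nb)(pt/pb)(at/ab).

Loss equals dephosphorylation only if N and a stay constant. However, bound enzyme lowers a, and a contaminating protease lowers N. Replication cannot separate these factors, so other measurements must.

To remove the enzyme's catalysis, apply an inactive mutant at matching concentration. Any remaining loss needs investigation, since it may include binding to true substrates.

To examine a, stain for the enzyme itself. Separately, wash both treatments in 6 M and then 3 M urea, 20 minutes each, and rinse with water before staining. Recovery indicates masking, while persistent loss supports chemical change.

To isolate p, follow soluble hits by HPLC, alongside a known substrate and a random non-hit. Call a candidate a substrate only when its dephosphorylated form accumulates.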